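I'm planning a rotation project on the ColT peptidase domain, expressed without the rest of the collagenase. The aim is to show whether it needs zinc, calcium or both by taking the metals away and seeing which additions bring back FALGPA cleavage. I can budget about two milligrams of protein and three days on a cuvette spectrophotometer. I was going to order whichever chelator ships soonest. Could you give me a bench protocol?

Build the project around EDTA, because the choice can determine your answer. Following overnight EDTA, this domain regains activity when it receives zinc and calcium together. Following overnight 1,10-phenanthroline, neither metal nor the pair brings it back, which could persuade you that it needs neither. Not every lab gets the same result, so order both and confirm the difference on your preparation.

On the first afternoon, set up three tubes of enzyme. One gets 10 mM EDTA, one gets 10 mM phenanthroline, and one gets no chelator. Whatever solvent carries the phenanthroline must be equally present in the others. Keep them at 4 °C overnight.

Next morning, use separate columns to desalt them into 250 mM Tricine, 400 mM NaCl, pH 8.2. Prepare four aliquots from each at 0.1 mg/ml. Leave the first unsupplemented, and give the others 10 µM ZnCl₂, 10 mM CaCl₂ or the combination. Wait 30 minutes with the tubes at 4 °C.

Then take initial FALGPA rates at 25 °C. Each cuvette should contain the same metal concentrations as the aliquot going into it. Define the unstripped enzyme with both metals as 100%.

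Don't be alarmed when plenty of activity survives stripping. Measure that baseline carefully, because you will judge recovery against it. In the EDTA set, look for little change with single metals and a rise of as much as roughly fourfold with the pair.

Save the third day for any set that ignores both metals. Desalt it again, try a range of zinc concentrations, and give it longer to reload. If it revives, suspect chelator carryover or incomplete reloading. If it stays down, that suggests lasting damage of undetermined cause.

Finally, choose the reagent for your replicates. Either is fine if both sets recover. If just one recovers, spend your remaining protein on that chelator and read the metal requirement from those samples.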